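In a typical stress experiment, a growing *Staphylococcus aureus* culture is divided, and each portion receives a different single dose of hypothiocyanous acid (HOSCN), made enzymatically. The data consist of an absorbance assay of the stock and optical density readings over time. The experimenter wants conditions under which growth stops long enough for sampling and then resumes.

One HOSCN molecule oxidizes two molecules of 2-nitro-5-thiobenzoate, so with a 1 cm path, stock molarity is C = ΔA412 × dilution factor / (2 × 14,150). Adding volume v to culture volume V delivers Cv/(V + v). Enzymatic stocks are dilute, which caps the dose.

The resulting delay depends on that dose, consumption by the medium, detoxification and cellular tolerance. Counting only the medium's thiols predicts greater sensitivity in RPMI than in LB, but the reverse holds. For strain COL, roughly 135–250 µM gives a recoverable delay of one to two hours in LB, while 250 µM does little in supplemented RPMI. Which term explains this is unknown.

It follows that the medium must be chosen by growth response, starting with LB. Fix detoxification capacity by treating triplicate cultures at OD540 0.5, and fix dilution by matching volumes. Apply 0, 95, 135, 175 and 250 µM, then follow growth for four hours. Select a delay that outlasts sampling without reducing viable counts. The evidence covers only COL, so titrate other strains afresh.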